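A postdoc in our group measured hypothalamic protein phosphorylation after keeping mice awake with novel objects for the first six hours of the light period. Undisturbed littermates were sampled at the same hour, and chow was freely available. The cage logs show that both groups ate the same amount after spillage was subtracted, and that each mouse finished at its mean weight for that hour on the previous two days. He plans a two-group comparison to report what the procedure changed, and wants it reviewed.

Compare the deprived mice directly with their littermates, as he proposes. Treat each mouse as one replicate, account for litter, and report effect sizes with confidence intervals, correcting for multiple testing if he examines many sites.

This design becomes misleading when staying awake also changes feeding or energy balance. Mice can shed roughly 5% of their weight despite free chow, and pair-feeding alone cannot correct that. Such a loss calls for a fasted group allowed to sleep, or supplementation during deprivation. Mice can also eat much more, which calls for matching intake or removing food from both groups, while still watching for a deficit. These responses vary between laboratories, so anyone using the procedure should check locally.

His logs already provide that check. Intake was equal, and weight stayed at each animal's baseline for that time of day. A fasted group would have no loss to match, and there is no extra eating to restrict. The existing groups are sufficient, and he can go ahead with the usual acknowledgment that the procedure involves stimulation and possible stress.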